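**Background**

Two aspartates let the membrane protease SPPL2c cut its substrates. Mutate either, and it also stops stabilising a partner protein, as though stabilisation required cutting. In fact, those residues also help hold the uncut partner, and a different inactive mutant still protects it.

Starved Zymomonas bacteria make ATP when pulsed with acid, unless they lack the catalytic part of ATP synthase. Yet that mutant, for unknown reasons, also makes ATP poorly from glucose, which needs no synthase.

In both cases, a mutant loses more than intended, and the intended loss gets all the blame.

**Exercise**

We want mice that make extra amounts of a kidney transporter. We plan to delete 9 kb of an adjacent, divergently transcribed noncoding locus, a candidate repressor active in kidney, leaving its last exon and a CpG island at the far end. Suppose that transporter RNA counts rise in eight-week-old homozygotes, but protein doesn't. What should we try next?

**Solution**

This plan also assumes that one alteration does one thing. Functions often share parts, so they can disappear together. The locus corresponds to the aspartates, its supposed repression to cutting, and its ability to stop transcription to the overlooked binding. As with the bacterium, we need to test what should still work.

The spared island could start an antisense RNA that normally ends within the 9 kb. In the mutant, it could continue into the transporter gene on that gene's own strand, adding counts without yielding protein. We would wrongly believe that repression had been lifted, and waste effort on translation or larger deletions.

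Deletions can remove termination signals on both strands while sparing unannotated promoters, sending new transcripts even into divergent neighbours. So next, plot strand-specific, uniquely mapped kidney RNA-seq coverage through both flanking genes in both genotypes, scaled to show weak signal. If mutant coverage persists from the island to the transporter, confirm continuity by strand-specific RT-PCR. Then restore a terminator, which should abolish the gain if readthrough causes it.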